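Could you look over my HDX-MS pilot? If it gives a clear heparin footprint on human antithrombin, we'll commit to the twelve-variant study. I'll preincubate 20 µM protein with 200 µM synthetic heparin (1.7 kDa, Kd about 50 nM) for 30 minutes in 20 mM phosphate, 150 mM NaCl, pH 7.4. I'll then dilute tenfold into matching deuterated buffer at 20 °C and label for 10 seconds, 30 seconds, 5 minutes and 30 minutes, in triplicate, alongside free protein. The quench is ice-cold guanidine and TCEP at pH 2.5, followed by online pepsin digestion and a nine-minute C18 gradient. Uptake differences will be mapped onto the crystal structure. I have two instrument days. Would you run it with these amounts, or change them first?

During preincubation, 200 µM heparin will saturate 20 µM antithrombin. The first opportunity to lose the complex is the tenfold dilution, which leaves 2 µM protein and 20 µM ligand. With about 18 µM free and a Kd of 50 nM, occupancy is still about 99.7%, and even tenfold weaker binding in deuterated buffer would leave 97%. Individual complexes will dissociate during labeling, but rebinding should be rapid.

The excess heparin could occupy weaker sites or bridge proteins into aggregates. At 1.7 kDa, however, it is about a pentasaccharide, too short for effective bridging, and 150 mM NaCl discourages nonspecific binding at these concentrations.

At the quench, heparin remains negatively charged while the protein becomes strongly positive, so precipitation or impaired digestion is conceivable. This is chiefly a problem with long chains, and even there results differ between labs. Here guanidine screens the attraction, and the small, very polar ligand should mostly pass through the trap during desalting instead of eluting with the peptides. Neither step justifies reducing the amount.

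Digestion will turn some of the protein into glycopeptides if it is glycosylated, and the Asn135 site lies beside the heparin-binding helix D. An ordinary search could miss those peptides, so coverage of that region is worth confirming in the undeuterated mapping run before labeling begins. Back exchange over a chilled nine-minute gradient should be ordinary and similar for both states. On the structure, differences may extend beyond the contact site because heparin activates antithrombin allosterically, which would be useful information for the variants.

Two states, four times and three replicates make 24 injections. Assuming 25 minutes per cycle, that is ten hours, leaving room for mapping and blanks within two days.

Saturation is all but certain for active protein, and a clear footprint is likely. The pilot should run with the amounts as written.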